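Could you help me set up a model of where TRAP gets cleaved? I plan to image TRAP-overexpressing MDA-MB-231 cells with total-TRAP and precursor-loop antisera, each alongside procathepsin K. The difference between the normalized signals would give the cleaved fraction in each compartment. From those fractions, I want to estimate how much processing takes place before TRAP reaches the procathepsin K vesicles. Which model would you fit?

First establish whether that difference measures cleavage, since every fitted value will depend on it. In mock-transfected MDA-MB-231 cells, the total antiserum stains procathepsin K vesicles that the loop antiserum misses, although no cleaved TRAP is detectable by blot. Your calculation would report processing in those cells too.

1. Use a reducing blot to confirm that your mock cells have precursor and no detectable cleaved form. Don't substitute odanacatib-treated overexpressors, which retain cleaved TRAP.
2. Stain mock and overexpressing cells together with each antiserum, and image at matched settings.
3. Calculate each antiserum's three-dimensional Pearson correlation with procathepsin K. Look for vesicles and a stronger correlation with the total antiserum in the mock cells.

A clearly stained control without that mismatch would support provisional assignments, but expect to find the mismatch. If you do, or the control is unavailable, drop the cleaved fractions from the model. Analyze the distribution of total-TRAP staining with the isoform unassigned, and postpone the processing estimate until you have a validated reagent that detects cleaved TRAP directly.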